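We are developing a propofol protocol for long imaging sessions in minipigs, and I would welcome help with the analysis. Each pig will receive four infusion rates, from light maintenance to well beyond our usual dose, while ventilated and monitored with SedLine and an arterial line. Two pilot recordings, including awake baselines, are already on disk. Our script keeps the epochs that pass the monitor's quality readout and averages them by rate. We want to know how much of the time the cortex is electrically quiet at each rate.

Change the script first, so that artifact percentage alone never removes an epoch. In dogs, SedLine sometimes flags heavily suppressed EEG in a motionless animal. Your filter could therefore discard the quietest periods and make high rates look lighter than they are.

1. Predict movement and suppression separately for each rate. Expect moderate artifact awake and almost none with continuous anesthetic EEG. During heavy suppression it may be high or low. In dogs it can exceed awake levels under sevoflurane yet fall below them under propofol or isoflurane, for unknown reasons. A low reading cannot rule out heavy suppression.

2. Export raw EEG, suppression ratio, muscle activity and artifact on one time base. Use your pilots to find where heavy suppression starts and whether it is flagged.

3. Inspect the flagged stretches. A nearly flat trace with little muscle activity and acceptable impedance suggests suppression, so retain it and check dose and blood pressure. High muscle activity suggests movement, and poor impedance suggests an electrode fault.

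4. Score flagged and unflagged raw EEG yourself as 100 × suppressed time / total time, and compare this with the monitor's ratio.

5. When you reduce the infusion, leave the electrodes untouched. Artifact that falls as continuous EEG returns supports suppression as the cause.

6. Summarize each pig at each rate before averaging, because animals can differ widely at depth. Within pigs, plot artifact against suppression and muscle activity, without converting one index into another.

7. Report the time excluded at each rate, and give results with and without exclusion.

The canine evidence is thin and does not separate depth from elapsed time or hypotension. The idea that background noise triggers the flags is untested. Pigs may behave differently, so let your pilot traces guide you.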